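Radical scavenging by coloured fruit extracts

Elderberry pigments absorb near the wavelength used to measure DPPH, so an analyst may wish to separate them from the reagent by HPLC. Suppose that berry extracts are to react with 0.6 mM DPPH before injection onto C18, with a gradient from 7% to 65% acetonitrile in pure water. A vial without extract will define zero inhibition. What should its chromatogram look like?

The radical peak may be unexpectedly small or absent, with a substantial peak for reduced DPPH, or DPPH-H. Unbuffered, water-rich gradients cause this conversion during the run. It is known on Zorbax Eclipse XDB-C18, where even 1 mM sometimes vanishes, and needs checking with other columns and real extracts. A nearly empty control cannot provide a sound baseline.

Omit acetic acid from the eluent, because it degrades the radical. Run fresh DPPH alone by the intended gradient and by isocratic 60% acetonitrile, holding flow and injection volume constant. Measure the radical at 517 nm and DPPH-H at 330 nm. Similar radical areas and ratios justify keeping 0.6 mm DPPH solutions as planned, whereas loss without extra DPPH-H suggests adsorption, poor solubility or other products.

Loss with extra DPPH-H indicates conversion. In that event, plot the radical/DPPH-H area ratio for gradient injections of 0.5–2.5 mM, and locate a plateau that is not due to detector saturation. First try a final concentration on it, such as 2.5 mM for an onset at 2 mM. Repeat the comparison, then assay the berries against a DPPH-only control under the same gradient.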